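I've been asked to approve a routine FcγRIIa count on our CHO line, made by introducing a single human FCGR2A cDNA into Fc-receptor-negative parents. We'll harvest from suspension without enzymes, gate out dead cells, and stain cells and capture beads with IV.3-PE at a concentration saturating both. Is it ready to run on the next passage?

Trypsin damage would be the first thought, but this harvest uses no enzymes.

I do notice that we're flooding cells with an antibody that merely favours its target. That can add false sites wherever a near relative shares the surface. With IV.3 the relative is FcγRIIb, hence the unlabelled aglycosylated 2B6 pre-block in every basophil tube. Labs' accounts of this differ, so I'd check it on any cells bearing both.

But these parents had no Fc receptors, and we supplied only IIa. There's no IIb to bind. I'll approve the plan without 2B6: stain, wash cold, convert with the bead curve, subtract background and report antibody-binding sites per cell.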